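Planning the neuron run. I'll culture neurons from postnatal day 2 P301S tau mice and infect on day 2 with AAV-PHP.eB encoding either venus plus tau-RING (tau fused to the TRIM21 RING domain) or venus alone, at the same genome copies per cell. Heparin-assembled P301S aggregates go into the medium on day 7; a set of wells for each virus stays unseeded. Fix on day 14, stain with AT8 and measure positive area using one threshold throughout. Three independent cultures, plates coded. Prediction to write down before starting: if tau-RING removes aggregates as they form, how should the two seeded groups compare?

I'm picturing the order of events first. The virus has five days to express before seeds arrive, and another week before fixation, so tau-RING should be present as templating gets going. In venus-only neurons, seeds should recruit the transgenic P301S tau into AT8-positive aggregates in neurites and cell bodies. With tau-RING, growing assemblies should also recruit the fusion, cluster its RING domains and be marked for destruction.

Could I get less staining simply because neurons die? Matched genome copies cover the general vector burden, though not toxicity from the cargo. To mimic a severalfold reduction, tau-RING would have to kill most neurons, or selectively kill those with aggregates. Widespread loss would be obvious in the venus channel, including in unseeded wells. Selective loss is harder to see, but I have little reason to expect it from a ligase that is largely quiet until clustered and then acts on the assembly carrying it. Neuron counts would document this, but it doesn't change my prediction.

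I also need to think about what AT8 sees. It detects phosphorylated tau, including some soluble tau in young neurons and potentially tau-RING itself. That background would have to rival the bright seeded inclusions to hide the effect, which is unlikely with a suitable threshold, and the unseeded wells for each virus measure it directly. The recombinant seeds are unphosphorylated, so material merely stuck to the cultures should contribute little.

I'd write down that seeded neurons given venus plus tau-RING will have substantially less AT8-positive area than seeded neurons given venus alone. My rough estimate is a reduction of half or more, towards the unseeded baseline, with some signal remaining in untransduced or weakly expressing neurons. Both unseeded groups should stay low.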